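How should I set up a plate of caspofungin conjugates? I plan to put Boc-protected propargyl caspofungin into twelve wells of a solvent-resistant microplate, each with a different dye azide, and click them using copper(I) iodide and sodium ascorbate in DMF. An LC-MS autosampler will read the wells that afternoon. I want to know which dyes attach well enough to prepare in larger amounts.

Add 2,2′-bipyridine to your wells from the outset. Without a copper ligand, this protected alkyne can give no triazole with fluorescein azide, so you could reject usable dyes. Bipyridine can bring that pairing to good yield and is the starting point for other azides. Use 8 mM alkyne and two equivalents of azide, provisionally with 0.2 equivalents each of copper iodide and bipyridine and 0.4 of ascorbate. Labs get differing results, so duplicate one well without bipyridine and compare after four hours at room temperature. Keep the ligand if it improves conversion.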